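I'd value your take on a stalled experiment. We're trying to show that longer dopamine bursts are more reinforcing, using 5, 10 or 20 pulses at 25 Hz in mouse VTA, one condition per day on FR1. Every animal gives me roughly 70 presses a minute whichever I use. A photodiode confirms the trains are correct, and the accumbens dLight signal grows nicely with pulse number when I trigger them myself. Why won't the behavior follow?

Your mice have most likely hit a response ceiling. On FR1, once a burst is good enough, rate mostly reflects how fast the animal can press. Your photodiode and dLight checks suggest the stimulation is fine.

Add a 1 s lockout after each train ends, since longer bursts tend to sustain pressing across that gap while short ones don't. Waits of 3 s or more can suppress pressing for every train, but setups differ, so run uncued ten-minute blocks at 0, 1, 3, 10 and again 0 s. Compare presses in each block's last five minutes.

Alternatively, let them choose between 5 pulses on one lever and 20 on another. Give ten forced samples of each, then about 100 free choices, with identical cues and a 1.8 s lockout timed from the press. Run two or three days, then swap sides. A preference that follows the longer train is your answer, and you can then add the comparisons with 10. You could also pilot 5 to 10 presses per train, though steep ratios can collapse responding.

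The other possibility is that the bursts become less distinct at your current pace. Your mice press about every 0.86 seconds and 20 pulses last 0.8, so stimulation may be nearly continuous, running down release in a way that spaced test trains wouldn't show. Replay a mouse's press timestamps at each pulse number while recording dLight. If the signals converge, lengthen the lockout only as far as pressing holds up. Also count delivered trains, since presses during a train may earn nothing.

If they remain indifferent, 5 pulses may already saturate reward, so lower the power until that train barely sustains pressing and retest.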